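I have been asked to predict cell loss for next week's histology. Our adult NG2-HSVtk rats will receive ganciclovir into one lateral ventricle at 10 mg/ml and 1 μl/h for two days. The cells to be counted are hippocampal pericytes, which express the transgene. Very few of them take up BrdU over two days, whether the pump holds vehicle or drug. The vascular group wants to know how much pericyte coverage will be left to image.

Cell loss in these animals arises when HSVtk activates ganciclovir and a cell copying its DNA incorporates the product. Carrying the transgene is generally not enough, so I need to know how many cells will divide during the infusion.

A low resting rate misleads when deaths prompt the survivors to divide. NG2 glia appear to do this as they replace their neighbors, which is why I would predict over 99% loss for them on this schedule.

But I am counting pericytes, and their BrdU uptake stays low even during treatment. Nothing is drawing them into division, so the ordinary estimate applies. Expected survivors are roughly the control count × (1 − the fraction dividing during exposure), which is nearly all of them. I will tell the group to plan for coverage close to control.

Results with this system vary between labs, so I will check by measuring the share of vessel length covered by PDGFRβ-positive cells in each hemisphere. I will include vehicle controls and drug-treated wild types, and test for barrier leakage.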